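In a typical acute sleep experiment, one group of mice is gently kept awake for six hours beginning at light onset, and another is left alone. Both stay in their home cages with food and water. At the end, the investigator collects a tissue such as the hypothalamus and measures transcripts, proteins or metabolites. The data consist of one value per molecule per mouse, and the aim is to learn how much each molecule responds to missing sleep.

The usual approach subtracts the control mean from the deprived mean, but that difference contains everything the procedure changed. As a rough model:

Difference = sleep-loss effect + feeding and energy effect + stress effect.

Energy balance is intake minus expenditure, and waking costs more than sleeping. If intake stays flat, mice can lose about 5% of their weight. Intake can also more than double, producing feeding responses. Findings are mixed across laboratories, and the weight evidence comes from young males of one strain, so the middle term must be checked locally.

1. Measure intake in both groups, allowing for spillage. Because weight cycles daily, weigh at collection time on two baseline days and after treatment. With B as the mouse's baseline mean, percentage change = 100 × (final weight − B)/B.
2. If intake rises, match it or withhold food from both groups. Keep weighing, since expenditure may still exceed intake.
3. If weight falls, pair-feeding cannot suffice, because it equalizes only intake. Reproduce the deficit by adding undisturbed mice with water but no chow for those six hours. Pilot and adjust the fast to match the loss, and record sleep, which hunger can disrupt.
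4. Approximate the shortfall by fitting hourly baseline data to intake = a + b × minutes awake. Sum predicted minus observed intake across the deprivation.
5. Consider removing the deficit by supplementing another deprived group, with diet-matched sleepers. Verify that weight holds.
6. Collect at one circadian time without refeeding, because rebound eating adds another effect. Measure corticosterone, which both fasting and deprivation raise.

It follows that changes reproduced by fasting may be metabolic. Those distinguishing deprived mice from both fed and fasted sleepers, and surviving supplementation, are the best sleep-loss candidates. The stress term remains uncontrolled, and weight matching and supplementation are reasoned controls that still need validation.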